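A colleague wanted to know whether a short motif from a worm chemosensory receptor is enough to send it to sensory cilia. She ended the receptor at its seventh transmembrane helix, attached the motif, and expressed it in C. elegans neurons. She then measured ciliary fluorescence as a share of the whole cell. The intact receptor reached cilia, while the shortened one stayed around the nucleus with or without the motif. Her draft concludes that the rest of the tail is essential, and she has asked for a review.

The draft should call this result inconclusive. Lysines and arginines just past a transmembrane helix help seat its cytoplasmic end, as the positive-inside rule describes. A receptor that loses them may stay in the endoplasmic reticulum (ER) even with a working ciliary motif. Putting the entire tail back would not reveal which part mattered.

She should first check whether her cut removed the nearest basic residue. If it did, the key experiment compares four constructs: the bare truncation, the truncation with the motif, the truncation with that native residue, and the truncation with both. ER exit may need both, so failure of either addition alone settles little. Rescue only by the pair would suggest that the junction had masked the motif.

A neutral residue in the same position will separate charge from spacing. Any amphipathic helix or lipid anchor should be restored in separate constructs. All should carry a small amino-terminal tag, since a fluorescent protein at the cut could stabilize the receptor and hide retention.

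For each neuron, she should subtract background and divide ciliary signal by whole-cell signal, then average within each worm. Full-length, untargeted and ER-resident proteins provide the scale. Rising above the ER reference supports escape, but specific targeting requires exceeding the untargeted one.

Because this ratio cannot separate ER from nearby plasma membrane, she should also test endoglycosidase H resistance if the receptor is glycosylated, with PNGase F as the fully deglycosylated control. Finally, she should repeat the constructs and references in worms lacking the native receptor, which might otherwise help them along.

Support for this explanation comes from partial rescue of one vertebrate receptor, so these constructs must show whether it applies in worms. If her truncation already retains its basic flank, she should look for other folding or export defects.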